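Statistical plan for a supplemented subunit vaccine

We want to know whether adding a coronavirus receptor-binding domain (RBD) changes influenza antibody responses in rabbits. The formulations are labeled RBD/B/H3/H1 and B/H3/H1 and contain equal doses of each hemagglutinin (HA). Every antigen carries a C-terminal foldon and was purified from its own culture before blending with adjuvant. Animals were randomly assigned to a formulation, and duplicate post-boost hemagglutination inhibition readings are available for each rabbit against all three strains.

We will use the standard comparison of two independent groups. An added antigen raises a positional concern when it is fused ahead of influenza B HA in the same polypeptide, where it can reduce titers against B and sometimes the next HA. These antigens were made as individual proteins. Nothing is attached upstream of B HA, and the order on the label has no structural meaning, so no redesign or reordered group is needed.

Titers will be converted to log2 values, and duplicates will be averaged to give one value per rabbit per strain. Readings below the detection limit will be assigned half that limit before conversion, and their number will be stated.

For each strain, d will equal the supplemented group's mean minus the influenza-only group's mean. We will present the geometric mean titer ratio as 2^d, back-transforming the two-sample 95% t interval in the same way. Each ratio will be read as the effect of adding RBD to the mixture, with the lower confidence limit showing how much loss remains compatible with the data.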